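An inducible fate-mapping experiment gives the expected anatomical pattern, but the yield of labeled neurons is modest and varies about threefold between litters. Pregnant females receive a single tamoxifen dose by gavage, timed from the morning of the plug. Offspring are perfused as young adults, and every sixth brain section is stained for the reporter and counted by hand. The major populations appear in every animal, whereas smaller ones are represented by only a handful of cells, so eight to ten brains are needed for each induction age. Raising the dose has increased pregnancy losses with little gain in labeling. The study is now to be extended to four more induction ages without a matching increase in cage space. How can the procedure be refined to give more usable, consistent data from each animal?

The biggest gain should come from counting more of each brain. Sampling every sixth section leaves over 80% of the labeled cells unseen, and a count of five carries about 45% sampling error, compared with 18% for a count of thirty. I would keep the tolerated dose and make these changes.

1. Count every section through the small populations, keeping one in six for the large ones. Use a slide scanner with QuPath and ABBA for detection and atlas registration, validated against a few hand counts. Any stored sections will let you test the benefit immediately.

2. Tighten the timing. Overnight mating leaves conception uncertain by half a day, so pair for two to four hours and dose at a fixed interval afterward. Expect fewer plugs per pairing.

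3. Standardize exposure by dosing by body weight with fresh, fully dissolved tamoxifen. Progesterone at half the tamoxifen dose may reduce losses, and foster mothers allow cesarean rescue.

4. Express each population as a fraction of all labeled cells, corrected for sampling interval, alongside the raw counts. This removes much of the variation in recombination efficiency. Treat the litter as the experimental unit, starting with two pups from each of three litters per age.

5. Use males homozygous for the reporter, and reporter-homozygous females if available, so that every CreER pup is usable. Genotype early and collect at weaning if the populations are identifiable by then, which eliminates most holding cages.

If the reporter is an older lacZ or YFP allele, switching to Ai14 will probably increase labeling at the same dose and remove the staining step. Include oil-only controls, because it can recombine without tamoxifen. Clearing and light-sheet imaging is the better option when rare cells are widely scattered and a facility already has the pipeline running.

Validate the changes at one existing age, then stagger the four new ages through the same cages.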